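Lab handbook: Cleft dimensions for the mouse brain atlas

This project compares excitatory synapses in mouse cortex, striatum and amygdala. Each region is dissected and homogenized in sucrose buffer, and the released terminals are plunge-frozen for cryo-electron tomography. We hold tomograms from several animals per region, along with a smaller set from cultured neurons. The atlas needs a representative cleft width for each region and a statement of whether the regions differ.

1. **Freeze the supernatant from an 800 g, 10 minute spin.** It contains both synaptoneurosomes, whose postsynaptic compartment is sealed, and synaptosomes, which keep only an open membrane patch. Collecting them together matches age, buffer and imaging conditions.

2. **Budget imaging time for both.** Provisionally expect sealed clefts near the intact width, a little above 30 nm, and open ones about 30% wider. Choosing only the thinnest objects favors open ones.

3. **Label every junction before measuring it.** This is the essential step. Follow the postsynaptic membrane through the whole volume and enter sealed, open or uncertain. Neither continued attachment nor a well-formed postsynaptic density guarantees native spacing.

4. **Fix and record the landmarks.** Bilayer centers give values about 4–5 nm above facing surfaces.

5. **Tabulate each class separately for each region.** A combined mean is roughly 32 + 8f nm, where f is the open fraction. A region whose compartments rupture more readily could appear to have wider synapses for that reason alone.

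6. **Subtract the sealed mean from the open mean within every preparation.** Confirm that the difference recurs. The expectation rests on sparse evidence from rat hippocampus and may not hold in mice, or in purified terminals returned to physiological saline. It has not been established for inhibitory synapses.

7. **Compare sealed junctions with intact synapses measured identically.** Agreement supports using them as a stand-in. If both isolated classes disagree with the reference, review buffers, tissue source and measurement settings, since opening alone cannot explain that.

8. **Enter only intact or validated sealed widths in the atlas.** These best represent native distances. Save the open junctions for receptor averaging and postsynaptic organization, where thinner, less crowded specimens help.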